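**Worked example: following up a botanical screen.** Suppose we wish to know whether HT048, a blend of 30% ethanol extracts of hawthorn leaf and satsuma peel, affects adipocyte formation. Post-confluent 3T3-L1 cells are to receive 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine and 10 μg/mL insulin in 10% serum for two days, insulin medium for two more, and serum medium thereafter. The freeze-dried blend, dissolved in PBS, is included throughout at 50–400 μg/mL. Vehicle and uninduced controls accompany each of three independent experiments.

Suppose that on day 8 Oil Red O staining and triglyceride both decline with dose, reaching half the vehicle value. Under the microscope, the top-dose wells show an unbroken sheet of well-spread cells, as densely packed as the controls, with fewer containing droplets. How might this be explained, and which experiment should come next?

My first thought is that a concentrated plant extract could lower lipid simply by killing or detaching cells. To halve triglyceride that way, though, it would have to remove roughly half of them, and I see an intact, well-spread sheet as dense as the controls. That also argues against a major block of the early clonal expansion, although a nuclear count would detect a modest one better than my eye.

Could the cells be differentiating normally but storing less fat? The extract is present throughout, so reduced lipogenesis or increased lipolysis could contribute. I would expect those mainly to give smaller droplets in a similar share of cells. Here fewer cells have droplets, which points more toward fewer becoming adipocytes, and the triglyceride assay confirms that the loss is more than a staining effect.

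My reading is that HT048 inhibits adipocyte differentiation, probably with weaker induction of PPARγ and C/EBPα. I would next repeat the dose series and measure those two factors and FABP4 by qPCR and immunoblot on days 2, 4 and 8, adding arms treated only on days 0–2, 2–4 or 4–8. I expect lower markers and the greatest effect from early exposure. Normal markers with lipid loss after late exposure would redirect me toward lipid storage.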